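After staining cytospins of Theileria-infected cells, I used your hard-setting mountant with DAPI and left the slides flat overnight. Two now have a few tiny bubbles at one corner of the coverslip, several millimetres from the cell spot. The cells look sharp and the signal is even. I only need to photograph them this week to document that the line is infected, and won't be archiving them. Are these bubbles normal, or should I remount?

Yes, those bubbles are normal, and there is no need to remount. Hard-setting mountant shrinks slightly as it cures and often draws in a little air at a corner. Several millimetres from the spot, they won't affect your pictures, whereas lifting a cured coverslip could strip off cells.

1. Keep the slides flat and dark until you image them, at 4 °C if the mountant instructions allow. Sealing the edges is unnecessary for this week.
2. Let cold slides reach room temperature so that condensation clears, and check that the coverslip is clean.
3. Take an overview at 20x or 40x, then several representative fields at 63x or 100x oil. Look for clusters of small schizont nuclei in the cytoplasm beside the host nucleus.
4. Set focus and exposure for the parasite nuclei, which are much smaller and usually fainter than the host nucleus. A short z-stack helps if they lie at different depths.
5. Save the original files with the line, passage and date, and add a scale bar to a copy.

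A matching phase contrast or DIC image is useful for showing that the schizont lies within the cell outline. If you also want a percentage infected for your records, score about 200 cells across randomly chosen fields while you are there.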